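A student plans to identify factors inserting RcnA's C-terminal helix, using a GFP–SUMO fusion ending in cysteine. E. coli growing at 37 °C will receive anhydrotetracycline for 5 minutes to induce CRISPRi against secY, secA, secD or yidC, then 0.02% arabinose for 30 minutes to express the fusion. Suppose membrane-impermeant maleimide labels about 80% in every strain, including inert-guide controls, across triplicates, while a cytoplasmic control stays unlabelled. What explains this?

Consider what a cell contains when anhydrotetracycline arrives. It has a full complement of SecY, SecA, SecD and YidC, along with their messenger RNAs. Over the next several minutes, repression begins and existing transcripts decay. CRISPRi does nothing to the proteins already made, which are fairly stable and are lost mainly by dilution during growth.

When arabinose arrives at five minutes, the cell therefore has essentially normal insertion machinery. It starts making the fusion, and each helix inserted stays inserted and contributes to the final signal. By harvest, only 35 minutes have passed. Assuming a doubling time of roughly 25–40 minutes, even instant, complete repression would leave roughly 40–55% of each protein, and the real lag would leave more. Most of the reporter encounters higher levels still. For the experiment to reveal a requirement, this modest decline would have to make the factor limiting. That is unlikely, because these factors act repeatedly, have spare capacity and generally need several generations of depletion before clear defects appear.

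Another possibility is that maleimide enters the cells and labels cysteine wherever it lies. Leakage would have to be extensive to give 80% labelling, and the unlabelled cytoplasmic control argues strongly against it. The signal most likely represents real periplasmic exposure of the C-terminus.

The likeliest explanation is that the helix inserted normally because none of the strains was yet meaningfully depleted. The result does not show unassisted insertion or exclude any of the four factors. The student should induce CRISPRi for roughly four to six generations, probably two to four hours, diluting to maintain growth, before giving the arabinose pulse. Depletion should be confirmed by immunoblot and by failure of known substrates, such as OmpA precursor processing for Sec and M13 procoat insertion for YidC. The cytoplasmic control should be retained, since depleted cells can become leaky. Only then would unchanged labelling argue that a factor is dispensable.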